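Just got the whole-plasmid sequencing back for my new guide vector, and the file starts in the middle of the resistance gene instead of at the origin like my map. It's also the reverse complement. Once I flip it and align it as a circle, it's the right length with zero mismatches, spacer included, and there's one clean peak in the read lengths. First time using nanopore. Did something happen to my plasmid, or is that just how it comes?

That's just how it comes, and your plasmid is fine. A circle has no natural first base, and nanopore reads both strands, so the assembly software picks a starting point and orientation without reference to your map. The right length, zero mismatches including the spacer, and a single read-length peak are exactly what you want to see.

To make the file match your map, reverse complement it in your sequence editor, mark it as circular, reset position 1 and transfer the annotations. Save that copy alongside the original, make a glycerol stock of this clone if you haven't already, and go ahead with your experiment.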